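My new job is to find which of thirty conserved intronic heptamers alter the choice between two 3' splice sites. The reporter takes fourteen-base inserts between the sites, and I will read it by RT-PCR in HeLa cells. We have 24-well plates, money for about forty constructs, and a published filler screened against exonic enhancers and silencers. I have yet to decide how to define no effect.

Whatever I call zero will be a real sequence, occupying the same position as my candidates. A baseline made by intervening can produce a little of the response itself, and that much then vanishes from every estimate. In migration assays, immune cells given equal attractant inside and outside a collagen droplet can still drift outward, possibly because the gel binds some. Treating that as background understates their steering.

The filler is my tempting equivalent. Its exonic screen says nothing about intronic motifs, and fourteen bases leave ample room for one. I could not guess the direction from the droplets, but these elements are known usually to suppress the intron-proximal site here. With such a filler, I would reject heptamers that are just as active as it is.

I will therefore spend eight constructs on unrelated fourteen-base controls. Each, including the filler if I keep it, gets screened with its junctions against both exonic and conserved intronic motifs. I still need all eight, because an insert can pass the screen and shift splicing anyway. After triplicate transfections, I will compare the controls with one another, keeping unexplained outliers in view. Candidates will be tested against their average at p below 0.01, and then against the most suppressive control to see which calls hold.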